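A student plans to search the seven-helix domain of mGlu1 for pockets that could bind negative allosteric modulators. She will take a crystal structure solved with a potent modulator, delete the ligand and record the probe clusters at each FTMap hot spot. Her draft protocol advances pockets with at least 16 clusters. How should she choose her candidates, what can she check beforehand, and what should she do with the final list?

She should shortlist interior pockets by top-three rank in FTMap or FTSite and test them, even when they miss 16.

**1. How does she build the list, and why change the draft?**

She runs both programs on the seven-helix domain. She keeps each pocket that contains FTMap hot spot 0, 1 or 2, or that matches a top-three FTSite site. In every pocket, she then sums hot spots with centers less than 5 Å apart, reranks, and adds any pocket entering the top three. Summing helps at some known sites, but has yet to prove itself in finding new ones. Finally, she sets aside lipid sites and any orthosteric site, since these can rank first. In mGlu1, glutamate binds outside the mapped domain.

The draft borrows a threshold from soluble proteins. A sizeable minority of real GPCR allosteric pockets fail it, some with only about ten clusters, and low counts occur in mGlu1 itself.

**2. What can the known modulator site tell her?**

She maps the ligand-free receptor alongside a druggable soluble protein. If that control misses 16, she reviews her setup. If only the modulator pocket misses, the cutoff is unsafe. This does not reveal why: probes might be divided among competing hot spots, or few probe types might suit the rigid, water-free cavity. If the pocket reaches 16, the cutoff is still not validated, because the same pocket can fail in another structure. She uses rank either way, adding another method if neither program puts the known pocket in its top three.

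**3. What does a place on the list justify?**

It justifies an experiment. Known interior sites usually rank highly in modulator-bound crystal structures like hers, but ranking has not been compared with the cutoff for false positives. She should take all remaining candidates, above or below 16, into binding and functional assays.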